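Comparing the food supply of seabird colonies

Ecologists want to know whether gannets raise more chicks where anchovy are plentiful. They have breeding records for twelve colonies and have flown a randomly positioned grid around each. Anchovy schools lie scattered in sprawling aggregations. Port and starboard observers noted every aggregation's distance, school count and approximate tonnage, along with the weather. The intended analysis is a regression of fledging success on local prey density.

The regression needs prey densities that are comparable among colonies. Observers may divide an aggregation near the aircraft yet merge a similar one farther out. Sightings then become scarcer and bigger with distance although nothing has been overlooked. A detection function can fit this pattern well, with or without a size covariate, while inflating density by the biomass-weighted mean of 1/p, where p is fitted detection probability. Colonies with looser aggregations could simply appear better supplied.

First, cut distance into bands of equal width. Plot sightings, mean schools per sighting, total schools and total tonnage, pooled and by colony and year. Use individual school positions if recorded. The two totals matter most, because merging records neither creates nor removes fish.

Second, choose the estimator. If sightings dwindle and grow while totals hold steady, treat the steady range as a strip transect. If totals drop too, reduce the width or fit a detection function, ideally to single schools with their biomass as a covariate. Resample transects to check that noise or a few enormous aggregations are not masking a drop.

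Third, for a strip, compute D = ΣB/(2wL) from enclosed tonnage ΣB, half-width w and distance searched L. Including whole aggregations that straddle the edge is acceptable for a consistent index but overstates absolute density. Bootstrap transects for intervals. No width is established for general use, so verify that tighter strips give similar answers.

Fourth, standardize. Calibrate observers using independent estimates of the same schools and within-flight sighting counts. Fit log-link models for tonnage per sighting (gamma) and sighting counts (Tweedie, with log effort and log observer efficiency as offsets). Select among temperature, wind, haze, swell and cloud by AIC, inspect simulated residuals, and use random space-time interactions for sparse strata. Multiply the predictions at common conditions and sum with area weights for each colony.

Finally, regress fledging success on this index, propagating uncertainty from both models. Interpret the slope in terms of relative prey supply, since the fraction of anchovy visible from the air is unknown.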